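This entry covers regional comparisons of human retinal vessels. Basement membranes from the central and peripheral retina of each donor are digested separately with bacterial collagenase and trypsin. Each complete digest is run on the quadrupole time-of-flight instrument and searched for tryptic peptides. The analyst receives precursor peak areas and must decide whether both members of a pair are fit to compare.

1. Calculate 100 × summed collagen IV area / total matrix area, because cellular contamination varies.
2. Expect a leading share, roughly an eighth to a fifth. Although the search misses cleaved helices, surviving NC1 domains probably keep the signal strong.
3. Look for α1:α2 near 2:1, which matches the main trimer. Set tolerances from local replicates, because the supporting evidence is limited.
4. If collagen IV is weak, examine undissolved material and NC1 peptides. Simply blaming collagenase could let a poor digest pass as a regional difference.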